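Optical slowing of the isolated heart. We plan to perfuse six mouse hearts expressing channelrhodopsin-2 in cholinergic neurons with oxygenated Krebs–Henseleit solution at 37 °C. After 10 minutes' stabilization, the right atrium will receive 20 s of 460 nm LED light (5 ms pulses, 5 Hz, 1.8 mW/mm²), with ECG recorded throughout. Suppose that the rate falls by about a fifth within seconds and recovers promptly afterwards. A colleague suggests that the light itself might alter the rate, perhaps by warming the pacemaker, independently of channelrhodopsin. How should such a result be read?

Consider what a pacemaker cell receives during the train. The light is on for 5 ms in every 200 ms, so the mean irradiance is only 0.045 mW/mm², or 0.9 mJ/mm² over 20 s. Even if a wall roughly 0.3 mm thick absorbed all of it and lost no heat, it would warm by only about 0.7 °C. In practice much of the light escapes and the surrounding tissue and perfusate carry heat away, so the rise should be a small fraction of that. Moreover, a mildly warmed sinus node cell fires faster. A fall of a fifth would need cooling by a few degrees, so heating is both too small and in the wrong direction.

The cell could also absorb blue light through its own flavins and haem proteins, but this dose is very modest. Photochemical injury sufficient to slow it by a fifth would be expected to build up and linger, which does not fit prompt recovery.

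A nearby cholinergic fibre has a very different experience. After ten minutes in warm, oxygenated perfusate it remains excitable, and each pulse can open enough channelrhodopsin to trigger firing and acetylcholine release. The pacemaker cell's M2 receptors then open potassium channels and lower cAMP, slowing its firing within a second or so. When the light stops, acetylcholinesterase clears the transmitter and the rate rebounds. That is the time course you describe.

I would read the result as channelrhodopsin-driven acetylcholine release slowing the sinus node, with a direct effect of light very unlikely. Atropine should abolish it, and opsin-negative hearts should show essentially no change, either of which would give your colleague a simple confirmation. Describe it as stimulation of cholinergic nerves in the atrium, which can include surviving vagal endings as well as intrinsic neurons.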